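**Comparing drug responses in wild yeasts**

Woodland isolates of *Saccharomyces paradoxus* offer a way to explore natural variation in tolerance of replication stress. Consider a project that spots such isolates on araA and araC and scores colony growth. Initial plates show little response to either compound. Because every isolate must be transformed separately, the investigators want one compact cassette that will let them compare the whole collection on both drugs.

The customary cassette pairs a nucleoside transporter with one broad kinase, but it may supply unnecessary uptake while leaving araA poorly activated. In *S. cerevisiae* W303 on suitable medium, the main barrier for these drugs is the first phosphorylation, and deoxycytidine kinase is a relatively poor enzyme for araA.

Begin instead with **human adenosine kinase plus human deoxycytidine kinase**, each under a constitutive promoter. Use defined medium from which thiamine, adenine, uracil and leucine are omitted, and confirm that the isolates grow on it.

Sufficiency of this pair is established for W303, so test it in one isolate before converting the collection. Titrate both drugs on the engineered isolate, its kinase-free parent and an engineered Pol δ proofreading mutant, starting around 10–20 μM. Observe threefold spot dilutions over five days. If inhibition remains slight although blots show both kinases, add the transporter hENT1. Check kinase levels in every isolate as well, since uneven expression can masquerade as natural variation in tolerance.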